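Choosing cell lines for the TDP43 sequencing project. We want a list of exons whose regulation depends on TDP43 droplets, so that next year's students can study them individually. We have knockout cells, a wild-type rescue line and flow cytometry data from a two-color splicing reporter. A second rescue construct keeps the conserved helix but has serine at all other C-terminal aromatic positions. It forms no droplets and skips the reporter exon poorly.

Most people would sequence the existing mutant and label every changed exon condensation-dependent. That list would be confounded. Despite its intact helix, this construct lacks two flanking tryptophans that support skipping and are unnecessary for droplets.

1. Change only the phenylalanines in the C-terminal disordered segments to serine. Keep the tryptophans, tyrosine and helix. This smaller change blocks condensation while largely preserving splicing.
2. Build a tryptophan-only mutant, which still condenses, to reveal exons affected for another reason.
3. Verify condensation at matched nuclear concentrations and with purified full-length protein. Test with and without RNA, because a little RNA can restore slight condensation.
4. Divide each cell's skipping signal by its constitutive signal and plot against TDP43 abundance, so expression differences cannot mimic defects.
5. Sequence stable lines near native expression, including wild type and disordered-domain and RNA-binding deletions for scale. Endogenous exons can be more tolerant than reporters.
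6. Exclude exons rescued by the phenylalanine mutant. List the failures only as candidates, since loss of activity alone cannot identify its cause.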